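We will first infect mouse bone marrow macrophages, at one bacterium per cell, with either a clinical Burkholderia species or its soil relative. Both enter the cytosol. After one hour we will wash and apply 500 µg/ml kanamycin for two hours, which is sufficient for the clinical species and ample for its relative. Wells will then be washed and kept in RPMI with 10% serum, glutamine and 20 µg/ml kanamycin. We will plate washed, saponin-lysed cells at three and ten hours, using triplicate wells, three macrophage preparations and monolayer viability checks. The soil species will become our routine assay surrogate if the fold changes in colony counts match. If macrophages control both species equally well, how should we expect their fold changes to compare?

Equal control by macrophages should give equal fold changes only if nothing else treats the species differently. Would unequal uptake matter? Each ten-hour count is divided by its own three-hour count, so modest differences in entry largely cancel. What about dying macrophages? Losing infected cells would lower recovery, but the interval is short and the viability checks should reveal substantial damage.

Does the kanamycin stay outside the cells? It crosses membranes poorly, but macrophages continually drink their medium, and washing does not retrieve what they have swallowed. Would swallowed drug affect both species equally? The kill dose is sufficient for one and ample for the other, so the soil species is presumably more susceptible and would lose more.

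Which exposure matters, then? The pulse is stronger, but the maintenance dose spans the whole interval between counts. I could argue for either, and only experiment supplies an answer, so far on limited evidence. A short kill tends to be tolerated, whereas a low dose left on for hours can reduce intracellular counts, even when it kills little in medium alone. Could it simply be omitted? Survivors might then grow outside the cells, but that can be measured.

As planned, I would expect a misleadingly low fold change for the soil species, with moderate confidence and no firm estimate of the gap. I would wash thoroughly after the pulse and decide on the surrogate using antibiotic-free medium, plating supernatants along the way to detect regrowth. A few wells retaining 20 µg/ml would show whether the maintenance dose creates a difference for this pair.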